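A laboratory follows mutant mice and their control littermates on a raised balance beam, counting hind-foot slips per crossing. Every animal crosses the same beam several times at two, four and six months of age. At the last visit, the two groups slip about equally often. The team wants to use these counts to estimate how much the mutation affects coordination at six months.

A hasty estimate of "no effect" would treat practised performance as if it measured coordination alone. Each crossing both tests and trains the mouse, so write a genotype's mean slips as S = U − P, where U is its untrained mean at six months and P is the improvement owed to earlier visits.

Subtracting controls (c) from mutants (m) gives:

Sm − Sc = (Um − Uc) − (Pm − Pc).

The team wants the first bracket. Equal numbers of crossings do not make the second bracket zero, because impaired animals may improve more. The brackets can therefore cancel, however many mice are tested.

To isolate the first, make P zero by testing naive six-month-old littermates. To estimate the second, randomise littermates to practice or none, test all at six months, and subtract the trained genotype gap from the naive gap. Without spare animals, reduce P with a difficult, unfamiliar task, repeating the usual beam alongside it to control for age.

The algebra shows only that masking is possible, and the sparse evidence comes from rotarods. Until checked, report no detectable difference in beam-experienced mice, with compensation not excluded.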